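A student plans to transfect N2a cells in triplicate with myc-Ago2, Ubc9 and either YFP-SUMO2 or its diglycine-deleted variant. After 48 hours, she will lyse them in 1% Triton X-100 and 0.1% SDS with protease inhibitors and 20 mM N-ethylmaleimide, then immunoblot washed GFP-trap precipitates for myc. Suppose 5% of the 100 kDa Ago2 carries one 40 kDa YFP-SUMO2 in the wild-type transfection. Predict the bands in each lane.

Let's follow the two tags. The beads capture YFP, and the blot detects myc, so we see only Ago2 that comes down with the beads. Wild-type YFP-SUMO2 can be joined to Ago2 through its terminal glycine, giving 100 plus 40, or about 140 kDa. The diglycine deletion is captured just as well but cannot be conjugated.

Could we lose the conjugate during handling? SUMO proteases act quickly in lysates, but 20 mM N-ethylmaleimide is a standard, effective way to block them. The isopeptide bond also survives boiling and reduction. With overexpressed Ago2 and enrichment on beads, 5% modification should be readily detectable.

Next we ask whether the control differs in anything besides Ago2 conjugation. It does, because the wild-type beads also collect many other SUMOylated proteins, and this buffer does not fully denature complexes. Unmodified Ago2 could ride along with those, bind SUMO noncovalently or stick to the beads, so the background need not be equal in the two lanes. Since unmodified Ago2 is in 19-fold excess, retaining roughly 1% of it would give a band about a fifth as strong as the fully recovered conjugate. That is plausible, but it would run at 100 kDa, so it cannot imitate the shifted band.

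We therefore predict one main myc band at about 140 kDa in each wild-type precipitate, perhaps running slightly higher because the conjugate is branched. With one SUMO per Ago2, we expect no ladder. The diglycine-deleted lanes should have no 140 kDa band and be essentially blank, although either set may show faint 100 kDa carryover. If she runs inputs, both will show strong 100 kDa Ago2, with a weak 140 kDa band at about a twentieth of that intensity only in the wild type. Free YFP-SUMO2 will be invisible on the myc blot.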